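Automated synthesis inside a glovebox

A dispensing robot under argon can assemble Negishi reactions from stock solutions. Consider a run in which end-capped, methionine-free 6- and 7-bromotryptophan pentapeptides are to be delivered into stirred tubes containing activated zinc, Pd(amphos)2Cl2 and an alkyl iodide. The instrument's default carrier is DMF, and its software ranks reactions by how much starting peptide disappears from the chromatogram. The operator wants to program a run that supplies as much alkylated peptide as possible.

The carrier becomes the reaction solvent, so it must be chosen for the peptide. In neat DMF, 7-bromo pentapeptides dissolve poorly and often give little product, however accurately the reagents are dispensed. DMSO dissolves these peptides and improves their coupling despite its ability to coordinate metals. Dissolution is the likely explanation, though effects on the organozinc or palladium remain possible. With 6-bromo pentapeptides, DMF-rich mixtures containing DMSO give high product levels and little debromination.

Each tube should receive 4.4 equivalents of zinc and 10 mol% catalyst, followed by solvent, 4.0 equivalents of iodide and finally the degassed peptide. Solid iodides go in with the zinc. The sealed tubes are stirred vigorously at 40 °C for 24–48 hours.

Ranking by disappearance is misleading because it rewards debromination, which continues even in fully dissolved peptides. Set the software to report product, bromide and debrominated peptide separately and to rank by product. For both stocks and diluent, load neat anhydrous DMSO on the 7-bromo channels and anhydrous 3:2 DMF/DMSO on the 6-bromo channels.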